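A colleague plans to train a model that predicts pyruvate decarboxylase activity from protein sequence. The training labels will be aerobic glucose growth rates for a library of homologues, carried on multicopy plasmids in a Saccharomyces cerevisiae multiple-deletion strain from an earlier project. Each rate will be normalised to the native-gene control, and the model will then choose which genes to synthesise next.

Every label, including the reference, comes from one inherited strain that the plan never compares with wild type. A host of this kind can impose a ceiling at which decarboxylases differing some 30-fold in activity grow almost identically. Normalising would then label weak enzymes as native-like, and the model would be fitting mostly noise among the functional sequences.

Before collecting labels, run replicated cultures of the wild-type parent and of the host bearing empty vector, the native gene or an established weak but functional enzyme, using the library medium. Accept the host if native rescue attains most of the parental rate (about 70% may serve) and is clearly faster than weak rescue. Marginal results call for confirmation by activity assays.

If the two rescues coincide, use extract activities as labels. If the library is too large for that and native rescue is far below wild type, reconstruct the deletions in a healthy parent and repeat the controls.

Growth is only a rough proxy for activity even in a sound host. Hold the synthesis order until the labels behind it have been checked against direct assays.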